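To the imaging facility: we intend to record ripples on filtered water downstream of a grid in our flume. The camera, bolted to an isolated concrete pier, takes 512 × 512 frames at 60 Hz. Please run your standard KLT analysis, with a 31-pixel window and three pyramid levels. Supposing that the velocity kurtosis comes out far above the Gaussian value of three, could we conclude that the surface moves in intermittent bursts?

Most reviewers would ask about pump vibration jolting the camera, but your isolated pier takes care of that. Our concern is that you would be counting rare, large displacements in a scene where nothing has a lasting identity. When similar shapes continually form and dissolve, a tracker can report travel that never occurred. It probably mistakes one shape for another, especially when it sees a small patch and searches a wide area.

With filtered water, the ripples are all it has to follow, and our standard settings supply both the small patch and the wide search. Kurtosis depends on fourth powers, so a few false jumps can raise it greatly. A high value could therefore have you reporting bursts on a surface that has none.

We propose enlarging the window to 129 × 129 pixels and using just one pyramid level. We would allow a forward-backward error of 8 pixels, because the quarter pixel used for solids can eliminate most water tracks. These choices rest on limited tuning, so send a short clip first. We will compare widths of 31, 65 and 129, record track survival, and check the biggest steps against the footage.

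Heavy tails that persist without visible jumps would support bursts in the image motion, which may differ from the water's own. Their disappearance would be less decisive, since large windows smooth fine motion and surviving tracks tend to understate kurtosis. Base any claim on the 129-pixel, single-level run, unless a narrower window proves equally free of jumps.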